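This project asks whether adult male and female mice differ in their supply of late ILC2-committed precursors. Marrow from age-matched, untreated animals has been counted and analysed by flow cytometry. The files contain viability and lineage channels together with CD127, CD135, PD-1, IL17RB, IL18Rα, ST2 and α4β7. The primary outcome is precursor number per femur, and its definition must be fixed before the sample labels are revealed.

**Population.** Successive gates will identify live singlets, Lin⁻ CD127⁺ CD135⁻ cells, ST2⁻ IL18Rα⁺ cells and finally PD-1⁻ IL17RB⁺ cells. Cutoffs will come from fluorescence-minus-one tubes. No α4β7 criterion will apply.

**Rationale.** Acquisition of IL17RB coincides with declining α4β7. Requiring the integrin would restrict our comparison to the brightest tail of the population, where a shift in staining could mimic a difference in abundance. We require IL18Rα because committed precursors retain it, with loss occurring only after ST2 acquisition.

**Calculation.** For each mouse, the outcome will equal target events divided by live singlet events, multiplied by viable cells per femur. We will report the difference between sexes with a confidence interval, treating the animal as the experimental unit.

**Verification.** Backgating will show what proportion an α4β7⁺ gate would have excluded in each sex. Since the phenotype has had little validation, fresh sorts will be tested for ILC2 output after five days on OP9-DL1 with IL-7 at 20 ng/ml and SCF at 50 ng/ml. Bulk output will not establish that every cell is committed.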